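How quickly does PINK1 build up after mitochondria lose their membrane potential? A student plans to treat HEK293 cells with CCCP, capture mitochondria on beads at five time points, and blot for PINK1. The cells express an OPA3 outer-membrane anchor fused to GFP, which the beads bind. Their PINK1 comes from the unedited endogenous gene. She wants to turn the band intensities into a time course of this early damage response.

A PINK1 band counts molecules in the fraction, whether or not they are working. Within the blot's linear range, its intensity P is proportional to PINK1 per unit of mitochondria multiplied by the amount of mitochondria loaded. The intensity M of a stable mitochondrial marker is proportional to that amount alone. P/M therefore tracks PINK1 per unit of mitochondria.

What this ratio means depends on why PINK1 is there. When the kinase itself is fused to an OPA3 anchor, it can be plentiful in human cells yet inactive. Labs differ on that result, which is why such a fusion needs a phospho-ubiquitin comparison with wild type.

Here, however, the anchor carries only GFP. PINK1 reaches the TOM import complex by its own targeting region, with nothing attached that could distort or misorient it. Healthy mitochondria import and cleave it for degradation, while depolarized ones retain it, so its accumulation is the normal damage response.

The student should calculate P/M for full-length PINK1 at each time, divide by the largest value, and plot the result against minutes in CCCP.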